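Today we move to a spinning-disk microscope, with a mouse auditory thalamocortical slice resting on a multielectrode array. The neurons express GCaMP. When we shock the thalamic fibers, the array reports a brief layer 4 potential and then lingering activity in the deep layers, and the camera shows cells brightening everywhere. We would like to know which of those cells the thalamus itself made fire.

Your camera cannot distinguish direct spikes from those in the lingering network burst, the UP state. Gentler shocks seem sensible, but bursts often need less current than direct spikes do, so you would discard both. That rests on little data, so run a current series on your own rig.

Let the array guide you. Pick a strength that dependably produces UP states in ordinary ACSF, yet produces none once calcium and magnesium are raised to about 4 mM each. Check that the brief early potential keeps its size, and then collect your map in the high-divalent bath.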